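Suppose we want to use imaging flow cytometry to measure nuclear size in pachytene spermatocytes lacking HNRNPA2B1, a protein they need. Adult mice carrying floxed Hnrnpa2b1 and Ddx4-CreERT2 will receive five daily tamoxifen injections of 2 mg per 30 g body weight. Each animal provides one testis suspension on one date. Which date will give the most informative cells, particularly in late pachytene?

Let N(t) be the number of target cells present t days after the last injection, and f(t) the fraction lacking the protein. The useful yield is

Y(t) = N(t) × f(t).

Waiting seems attractive if N is assumed constant, but deficient spermatocytes undergo apoptosis, mainly in late pachytene.

On day 0, f is low, so Y is small. On day 2, most spermatocytes lack the protein and late pachytene N is nearly normal, so Y is large. That N drops to roughly a quarter by day 4 and approaches zero by day 6. Since f cannot exceed one, further depletion cannot repay the loss. Pooling all pachytene cells does not help, as most are protein-positive by day 6.

Acquiring a fixed number of pachytene events conceals the fall in N. For another gene or driver, therefore, estimate both terms from knockout and tamoxifen-treated control sections on days 0, 2, 4 and 6, and take the earliest day with both adequate.

For these mice, run the cytometer on day 2, including an HNRNPA2B1 stain to identify the depleted cells.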